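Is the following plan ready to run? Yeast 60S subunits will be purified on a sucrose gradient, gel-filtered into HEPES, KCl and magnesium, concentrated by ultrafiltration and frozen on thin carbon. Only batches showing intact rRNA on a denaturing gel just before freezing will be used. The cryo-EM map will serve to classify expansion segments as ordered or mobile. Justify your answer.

Model answer: Nuclease degradation is the obvious threat to exposed rRNA, but the gel screens out degraded batches. Less obviously, the plan strips away a solute and then treats the particle's surface as native. A substance added for separation can incidentally stabilise a specimen, so its removal may create the very disorder being measured, without breaking any bonds.

Gel filtration here removes sucrose. Human 60S subunits deprived of it can aggregate or lose peripheral order, perhaps through contact with the concentrator membrane or air–water interface. Neither a carbon support nor a 2 Å core guarantees an intact periphery. For yeast this is only a suspicion, but the error would put too many segments in the mobile category.

The plan therefore needs a second arm that retains sucrose. Let half the pool bypass the column, dilute it once to 12% sucrose, and concentrate it to about 2 µM. Dilute tenfold immediately before plunging, leaving 1.2%. Inspect both samples for aggregates, then compare maps made from equal particle numbers and filtered to about 6 Å. If yeast shares the problem, the sucrose arm should recover peripheral density. No segment should be called mobile until that comparison is made.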